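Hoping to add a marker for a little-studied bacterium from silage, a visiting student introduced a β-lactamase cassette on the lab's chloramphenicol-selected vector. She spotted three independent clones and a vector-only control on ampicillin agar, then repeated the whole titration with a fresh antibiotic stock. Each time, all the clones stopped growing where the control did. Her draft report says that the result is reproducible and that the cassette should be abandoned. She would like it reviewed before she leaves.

Her repeats make a bad clone or a spoiled stock unlikely, but they all ask the same question. However often the cassette fails with ampicillin on agar, it may still work with another penicillin or in liquid. The ampR gene behaves this way in *Eubacterium limosum*, where carbenicillin plates allow selection although ampicillin plates do not. One species cannot predict another, but checking costs much less than developing a new marker.

The most valuable next experiment is a carbenicillin titration with a clone and the control sharing each plate. She should cover 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, without assuming that the ampicillin endpoint carries over. The selective range may be under twofold wide, so a shared endpoint calls for extra doses just below it. She should then run both antibiotics in broth.

Any dose that stops only the control must also recover fresh, plasmid-positive transformants while a no-DNA control stays blank. If she runs out of time, the report should list the conditions still untried and leave the cassette's fate undecided.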